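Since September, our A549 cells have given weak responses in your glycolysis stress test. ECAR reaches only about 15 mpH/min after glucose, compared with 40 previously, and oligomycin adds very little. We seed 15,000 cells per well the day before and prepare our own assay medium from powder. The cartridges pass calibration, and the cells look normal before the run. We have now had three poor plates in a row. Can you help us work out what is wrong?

My best bet is the homemade medium, because extra buffering hides acid production even when the cells are healthy. Check whether the powder or recipe changed around September. Use DMEM without bicarbonate, glucose or pyruvate, add 2 mM fresh glutamine, and adjust to pH 7.4 at 37°C on the day. Keep any HEPES at your previous concentration, no higher than 5 mM. Needing more NaOH than usual suggests extra buffer, while high ECAR before the first injection suggests the powder contains glucose.

Next I would suspect the oligomycin, although it cannot explain the weak glucose response alone. Look at OCR on your existing plates, which should fall by half or more after injection. If it does, the drug is working. Otherwise, check that the ports emptied and use a fresh aliquot at 1 µM final.

The third possibility is that the cells have changed through high passage, mycoplasma or a new serum lot, none of which need alter their appearance. Low basal OCR compared with your older runs would point here, or to fewer cells remaining after washing. Test for mycoplasma and check for an even monolayer at 80 to 90% confluence after the final wash.

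To separate these on one plate, compare your medium with commercial XF DMEM, pH 7.4, using both current cells and an early vial passaged twice after thawing. Keep 15,000 cells per well and incubate for 45 to 60 minutes at 37°C without CO2. Inject fresh glucose, oligomycin and 2-DG to final concentrations of 10 mM, 1 µM and 50 mM, each prepared in the matching medium. Recovery in commercial medium implicates your preparation, while recovery only with the early cells means you should replace the culture.

If everything stays low, try 10,000 to 30,000 cells per well and 0.5 to 2 µM oligomycin with another cartridge lot, and send technical support a good and a poor run file so the raw pH traces can be compared.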